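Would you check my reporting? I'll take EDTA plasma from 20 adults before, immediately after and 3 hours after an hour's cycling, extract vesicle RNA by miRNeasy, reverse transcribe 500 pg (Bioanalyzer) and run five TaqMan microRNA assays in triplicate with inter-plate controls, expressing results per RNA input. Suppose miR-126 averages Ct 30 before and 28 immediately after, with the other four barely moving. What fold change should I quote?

From the moment you draw the blood, vesicle miR-126 is sheltered from plasma RNases by a membrane, until the lysis reagent inactivates them. Ordinary waits should therefore preserve it. Platelets in the tube can keep shedding vesicles containing miR-126, but they would have to add three times the baseline signal selectively after exercise while sparing your other four targets. With prompt, matched processing and platelet removal before freezing, that is an unlikely explanation. Vesicles shed during the ride are part of the real response.

Once extracted, the molecule is quantified, diluted and reverse transcribed. At 500 pg without a reference gene, could loading or enzyme efficiency differ between time points? It would take a systematic fourfold difference across 20 people, and a loading error or inhibitor that large should move the other assays too. Their stability, together with your inter-plate controls, makes that unlikely.

Quote an approximately fourfold increase in miR-126 per unit of vesicle RNA immediately after cycling, since 2^(30−28) = 4, assuming near-100% efficiency. Calculate the confidence interval from the paired Ct differences. Keep "per RNA input" in the wording, because the change per millilitre of plasma will differ if total vesicle RNA also changes.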